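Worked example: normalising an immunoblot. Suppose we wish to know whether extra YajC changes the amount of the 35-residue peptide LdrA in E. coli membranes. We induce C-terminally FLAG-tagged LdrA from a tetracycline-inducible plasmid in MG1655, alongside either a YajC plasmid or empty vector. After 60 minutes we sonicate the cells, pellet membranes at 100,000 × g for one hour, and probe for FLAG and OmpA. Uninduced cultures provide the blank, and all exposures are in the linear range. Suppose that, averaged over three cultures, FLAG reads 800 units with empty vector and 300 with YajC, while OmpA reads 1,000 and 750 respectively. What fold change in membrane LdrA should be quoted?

The raw FLAG signal falls from 800 to 300 units, a ratio of 0.375. That figure combines any change in LdrA with differences in how much membrane was recovered, loaded and transferred. OmpA, an abundant outer membrane protein that pellets with the total membranes, lets us correct for those differences. Because the exposures are linear, we can divide one blank-corrected signal by the other.

We might wonder whether OmpA is a fair reference, since it is exported through the Sec machinery with which YajC associates. To mislead us, extra YajC would have to change the amount of OmpA per unit of membrane appreciably. However, YajC is a small, nonessential accessory subunit, and OmpA forms a large, stable pool, so a substantial export defect would be needed to deplete it within an hour. Nothing here suggests one, and a 25% difference is ordinary for material that has been sonicated, pelleted and resuspended. We therefore normalise as usual.

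With empty vector, FLAG/OmpA is 800/1,000 = 0.80.

With YajC, FLAG/OmpA is 300/750 = 0.40.

The ratio of these values is 0.40/0.80 = 0.50. For an error bar, we would calculate the normalised value for each of the three cultures separately and use their spread.

The figure to quote is **0.5-fold, a twofold decrease in membrane LdrA** relative to empty vector, normalised to OmpA.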